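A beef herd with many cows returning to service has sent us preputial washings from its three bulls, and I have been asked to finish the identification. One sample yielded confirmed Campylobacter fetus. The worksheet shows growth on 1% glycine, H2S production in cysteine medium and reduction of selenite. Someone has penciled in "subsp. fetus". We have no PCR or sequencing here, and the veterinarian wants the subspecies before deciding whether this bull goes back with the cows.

I can't sign that name yet. Subsp. *venerealis* can tolerate up to 1.1% glycine, so either subspecies could have grown on that plate. Its biovar intermedius also produces H2S and reduces selenite. Everything on the worksheet therefore fits a bull carrying a notifiable venereal infection. To call subsp. *fetus*, I need growth above 1.1%.

First I'll pour blood agar with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v). I must calculate against the final volume, blood included, since a step of 0.1% is only 1 g/L.

Next I'll inoculate duplicate plates from a McFarland 1 suspension and incubate them microaerobically at 36–37°C for about three days. Genetically typed *fetus*, classical *venerealis* and intermedius strains will go alongside. All three must grow without glycine, and only *fetus* should grow above 1.1%. The cutoff has limited support and this particular series is unvalidated, so those controls are how I'll know it works on our agar.

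Then I'll record the highest concentration with clear growth and repeat the H2S and selenite tests. Growth above 1.1% with both positive means presumptive *fetus*. No growth above 1.1% means presumptive intermedius if both are positive, or classical *venerealis* if both are negative. I'll repeat or refer anything borderline or outside those patterns. Growth at 42.5°C is too inconsistent to break a tie.

Because the result will be used to clear a bull for breeding, the isolate goes for genetic confirmation whichever way it reads. ISCfe1 indicates *venerealis*, and within that subspecies *tcyB* is present in intermedius and deleted in classical strains. Genome phylogeny can settle the rare exceptions.

Today's report will say "*C. fetus*, subspecies undetermined; *venerealis* not excluded" and state that only 1% glycine has been tested.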